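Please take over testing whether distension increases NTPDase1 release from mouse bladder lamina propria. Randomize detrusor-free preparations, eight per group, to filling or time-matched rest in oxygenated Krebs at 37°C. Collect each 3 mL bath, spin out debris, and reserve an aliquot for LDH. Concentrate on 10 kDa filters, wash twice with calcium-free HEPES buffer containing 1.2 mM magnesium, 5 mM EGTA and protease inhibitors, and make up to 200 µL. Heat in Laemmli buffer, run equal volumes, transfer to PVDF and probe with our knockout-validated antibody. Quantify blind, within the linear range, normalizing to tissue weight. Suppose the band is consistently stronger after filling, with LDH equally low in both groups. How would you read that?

Band intensity reflects the amount of NTPDase1 antigen recovered from the bath. It does not depend on catalysis, so calcium removal by EGTA, which could matter in an activity assay, is of little concern once the protein is denatured. Knockout validation makes an unrelated protein an unlikely source of the band. At roughly 70 to 80 kDa, glycosylated NTPDase1 should be well retained by the filters, and both groups undergo the same washes.

If filling caused no release from intact cells, a stronger band could still arise from torn cells or detached tissue. The spin removes cells and large fragments, however, and appreciably greater rupture should raise LDH. That aliquot is taken before concentration and buffer exchange, so those steps cannot erase a difference. Very slight injury could escape detection in a 3 mL bath, but equally low LDH weighs against damage as the main explanation. Time-matched rest accounts for leakage caused by dissection and incubation.

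Loading is also handled appropriately. Collecting the bath, restoring a fixed final volume and correcting for tissue weight gives a measure of release per amount of tissue. A cellular housekeeping protein would have no dependable meaning here, and normalizing to total bath protein could cancel a real increase. Because NTPDase1 has two membrane anchors, it may travel on small vesicles that survive the debris spin. That would still count as release, since the question does not specify a freely soluble form.

The result should be read as evidence that distension increases NTPDase1 protein release from these detrusor-free preparations, with a low risk that cell lysis accounts for it. That reading can be held with reasonable confidence, while leaving the release route and enzymatic activity open. The experiment should go ahead as planned.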